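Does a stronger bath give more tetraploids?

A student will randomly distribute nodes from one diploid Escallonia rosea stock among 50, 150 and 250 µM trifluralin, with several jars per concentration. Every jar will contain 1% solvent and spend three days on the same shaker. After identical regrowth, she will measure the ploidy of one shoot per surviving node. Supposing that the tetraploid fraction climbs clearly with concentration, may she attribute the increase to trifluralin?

Begin with the ways a tetraploid can enter her count. It can result from the drug, or it can be one that would have appeared anyway. The second kind is known in one accession of E. rosea after shaking in drug-free medium with solvent. It causes trouble when someone credits an entire yield to the drug, or tries to interpret a yield that is flat across doses.

1. Write the expected tetraploid fraction at concentration c as p(c) = b + d(c). Here b is the fraction without drug, and d(c) is the net change that the drug makes.

2. Ask whether b differs among groups. Her nodes come from one stock and are assigned at random. Solvent, shaking time and regrowth are the same throughout. Whatever produces the background, its expected size is therefore equal in all three groups.

3. Take the difference between the highest and lowest doses. This gives p(250) − p(50) = [b + d(250)] − [b + d(50)] = d(250) − d(50). The background cancels, so she can estimate the increase without measuring b.

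4. Estimate each p as the number of tetraploid shoots divided by the number tested, n. Keep mixoploids in a separate tally.

5. Attach the uncertainty. For two fractions from independent shoots, the standard error of the difference is √[p₁(1 − p₁)/n₁ + p₂(1 − p₂)/n₂]. An approximate 95% interval extends 1.96 standard errors on either side. Use a score interval if counts are small, and treat jars as the replicates if they differ appreciably.

6. Confirm that the interval lies above zero, and plot all three doses to see the shape of the rise.

Her question concerns the increase, which is exactly the quantity left in step 3. The ordinary comparison among doses is sound. She should run the experiment as designed and credit a clear rise to trifluralin.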